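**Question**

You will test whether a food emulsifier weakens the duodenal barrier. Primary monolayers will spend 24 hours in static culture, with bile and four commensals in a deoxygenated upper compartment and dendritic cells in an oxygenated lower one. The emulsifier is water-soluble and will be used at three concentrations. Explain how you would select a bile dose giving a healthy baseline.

**Model answer**

The baseline has several ingredients, and a challenge applied in isolation can hit harder than it does in company. Unheated SDS detergent strongly inactivates free hantavirus, for example, but can fail on infected cells, possibly because their contents shield it. Here, screening bile on sterile monolayers would overstate its toxicity and could eliminate a realistic baseline.

For reasons still unresolved, fasted-state bile and commensals can each destroy this epithelium while jointly sparing it. I would therefore select the dose in complete cultures, omitting only the emulsifier. I would cross 0, 2, 4 and 8 mM bile salts with the presence or absence of bacteria, comparing viability and permeability with hypoxic wells containing neither. The dose closest to 4 mM that passes with bacteria becomes the baseline, and single-component wells get no veto.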